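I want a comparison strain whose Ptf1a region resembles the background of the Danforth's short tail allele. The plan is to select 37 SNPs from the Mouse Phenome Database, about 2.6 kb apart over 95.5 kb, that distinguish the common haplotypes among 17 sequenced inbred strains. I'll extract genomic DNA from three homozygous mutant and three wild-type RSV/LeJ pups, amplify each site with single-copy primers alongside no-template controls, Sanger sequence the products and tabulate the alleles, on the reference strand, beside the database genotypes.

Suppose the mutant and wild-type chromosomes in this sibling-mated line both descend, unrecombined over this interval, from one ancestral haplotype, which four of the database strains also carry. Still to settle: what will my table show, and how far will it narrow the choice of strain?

Let's draw one ancestral haplotype with two descendants, one of which acquired the short tail mutation. Without recombination, both keep the ancestral SNP alleles. A new mutation would have to hit one of our 37 exact positions to separate them, which is very unlikely over the life of a laboratory line.

Now imagine we chose the wrong strain despite clean traces and blank no-template controls. What could those checks miss? One possibility is that the mutant chromosome failed to amplify and we read only its partner. But our mutants are homozygous, so a lesion disrupting an amplicon would give a missing or altered product that we would notice. Single-copy primers and reference-strand reporting also deal with the obvious routes to false mismatches.

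Going back another step, we reach marker selection. Known SNPs cannot reveal a recent insertion or private variants between them, so matching genotypes need not mean identical sequence. For that to mislead us about ancestry, though, a different haplotype would have to match across a panel chosen to distinguish the common ones. That is unlikely, and here we've supposed that the four strains really do share the ancestral haplotype. It matters only if we later treat every sequence difference from the comparison strain as causal.

So our table should show all six pups homozygous for the same allele at all 37 sites, with no distinction between mutant and wild type. The same pattern will appear in the four database strains, apart from any missing or erroneous database calls, while other haplotypes differ at their distinguishing sites. We narrow the choice from 17 strains to four, and this panel cannot rank those four or identify one as the source. We can choose among them on availability and sequence quality, keeping wild-type RSV/LeJ as a close control for candidate mutations.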